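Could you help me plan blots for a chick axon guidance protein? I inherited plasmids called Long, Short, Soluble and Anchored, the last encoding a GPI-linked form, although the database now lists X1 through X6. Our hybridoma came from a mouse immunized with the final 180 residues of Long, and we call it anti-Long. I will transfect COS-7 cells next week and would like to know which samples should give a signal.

Start with the sequences, because "anti-Long" records only where the antigen came from. Other forms may carry the same epitope.

1. Translate the four inserts and match them to X1 through X6. Entries that differ only in untranslated regions get a single prediction.
2. Compare every distinct protein with all 180 immunizing residues, marking which stretches each retains. This matters most, so inspect the beginning of each alternative tail too. Expect binding where all 180 are present, and consider it possible wherever some are.
3. Transfect tagged constructs individually, plus empty vector. For Anchored, try the tag just upstream of the GPI signal, since a tag at the very end would be removed.
4. Incubate one blot with your monoclonal and rabbit anti-tag, imaged in different channels. A band in both means recognition, while tag alone means the antibody misses an expressed protein. Verify with a common-domain antibody.
5. Run lysate and medium for everything, because some GPI-linked proteins are released abundantly.

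A stretch found in all the binders and none of the nonbinders lets you predict the uncloned forms. Delete it to test that assignment.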